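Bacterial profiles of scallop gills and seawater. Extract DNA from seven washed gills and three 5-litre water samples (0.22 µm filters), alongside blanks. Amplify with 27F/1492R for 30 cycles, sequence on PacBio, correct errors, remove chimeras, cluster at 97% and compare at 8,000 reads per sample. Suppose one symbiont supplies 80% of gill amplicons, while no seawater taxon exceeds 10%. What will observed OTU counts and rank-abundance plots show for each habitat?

The gills should show fewer observed OTUs and a steep rank-abundance curve, with one OTU at 80% followed by a sharp drop to a short tail. Seawater should show more OTUs, probably hundreds, and a flatter, longer curve starting at or below 10%.

The symbiont takes about 6,400 of each gill's 8,000 reads, leaving 1,600 for everything else, and washing removes many loosely attached water bacteria. In seawater, the reads are spread over many moderately abundant taxa and a large pool of rare ones.

Could 8,000 reads be too few for a fair comparison? A taxon at 0.1% of amplicons yields about eight reads and is almost always detected, whereas one at 0.01% is missed nearly half the time. Both habitats therefore lose their rarest members. Deeper sequencing would lengthen both tails, but reversing the ranking would require washed gills to hide more rare taxa than litres of seawater, which is unlikely. At equal depth, the counts and curves fairly show a symbiont-dominated gill community and a richer, more even seawater community.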